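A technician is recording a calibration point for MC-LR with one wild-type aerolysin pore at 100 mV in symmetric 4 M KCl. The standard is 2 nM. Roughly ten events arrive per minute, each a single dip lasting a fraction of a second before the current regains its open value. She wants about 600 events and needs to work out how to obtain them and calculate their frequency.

Each event cycle comprises an open wait, averaging w, and a residence, averaging d. The observed rate is therefore 1/(w + d).

Counts can fall because d grows, as when excess microcystin causes stepped, persistent blockades or hydrophobic congeners linger at low voltage. That calls for dilution or higher voltage.

Here, at 2 nM, single dips clear promptly. With d much smaller than w, the rate is approximately 1/w and simply reflects infrequent arrivals. She should record unchanged for 600/10 = 60 minutes, then fit the waiting-time histogram to A exp(−ft) to obtain frequency f.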